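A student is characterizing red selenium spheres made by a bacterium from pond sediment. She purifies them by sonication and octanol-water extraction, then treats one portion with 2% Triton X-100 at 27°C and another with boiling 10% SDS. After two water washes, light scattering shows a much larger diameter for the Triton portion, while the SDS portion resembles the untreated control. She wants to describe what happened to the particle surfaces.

Particle size does not track how much natural cap a detergent has removed.

**1. Did Triton strip more material?**

Probably not. Triton usually removes less of the lipid-rich cap than boiling SDS, yet can cause more aggregation. It may disturb a stabilizing inner layer, although that is unproven.

**2. Can she conclude that SDS preserves the particles?**

No. Most protein can leave without a significant size change. Diameter can also rise stepwise with cap loss, even in the same strain, for unknown reasons. Because laboratories disagree, she should check both detergent responses herself, including 10% SDS boiled for 0, 10 and 30 minutes beside an identically washed, untreated control.

**3. What should she measure next?**

Using three batches in triplicate, she should assay pelleted particles for lipid (sulfo-phospho-vanillin after extraction), protein (filter-paper Coomassie) and carbohydrate (phenol-sulfuric acid with selenium-matched standards). With amounts per milligram of dry particles, each fraction removed is 1 − treated/untreated. She should assess aggregation separately through diameter, polydispersity, zeta potential and several electron microscopy fields.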